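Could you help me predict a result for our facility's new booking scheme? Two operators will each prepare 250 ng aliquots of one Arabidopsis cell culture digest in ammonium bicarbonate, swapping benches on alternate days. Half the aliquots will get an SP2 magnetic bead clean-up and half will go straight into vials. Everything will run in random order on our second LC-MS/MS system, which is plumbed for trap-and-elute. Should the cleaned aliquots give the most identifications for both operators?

Expect the cleaned aliquots to give fewer. Plain SP2 loses identifications at this input, and balancing operators and run order won't recover them. Adding mixed-length polyethylene glycol (PEG) before the beads reverses the outcome, giving more identifications and signal than even untouched digest.

Give each operator two further arms. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and bring 15 µL samples to either 0.01% or 0.1% before SP2. Stop there, since at 1% the net identification gain disappears for 250 ng. Use the same final vial additive, such as 0.001% PEG 20,000, in all four arms.

Within each operator's set, compare counts, signal and peak widths. The expected order is PEG-treated first, untouched next and plain SP2 last. Some PEG gets through clean-up, so follow the shared instrument's quality control runs if this becomes routine. Write into the facility protocol the lowest dose that delivers the whole gain without widening peaks.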